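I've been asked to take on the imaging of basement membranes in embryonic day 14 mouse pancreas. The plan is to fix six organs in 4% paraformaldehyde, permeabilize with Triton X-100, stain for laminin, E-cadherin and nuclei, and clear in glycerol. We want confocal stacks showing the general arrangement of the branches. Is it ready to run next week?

Very young tissue, a detergent and a translucent specimen make me ask whether I'm taking away something that holds the shape. Embryonic pancreas can collapse during decellularization, probably because the matrix is too flimsy once its cells have left. If I were making scaffolds, I'd first crosslink the fresh organs for 5 minutes in 5 mM EDC.

But the cells have to leave for that to happen, and mine stay. Paraformaldehyde fixes them in place together with the matrix. The Triton then lets antibodies in, and glycerol clears by reducing refractive index differences. Fixing cell contents would be a drawback in a scaffold, but here I need them for two of my stains.

There's no reason to add EDC. I'll fix, stain and clear all six as written.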